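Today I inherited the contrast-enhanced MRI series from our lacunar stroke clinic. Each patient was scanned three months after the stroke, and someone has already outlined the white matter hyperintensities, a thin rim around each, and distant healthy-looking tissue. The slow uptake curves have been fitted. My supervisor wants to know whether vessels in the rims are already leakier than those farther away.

Calling a steeper rim slope "leakier vessels" would confuse permeability with permeability times surface, which is what Patlak estimates. I'll first tabulate plasma volume, vp, because reports conflict on its direction in rims and lesions. Then I'll run `mmrm(PS ~ region + vp + us(region | id), data = d)`, with PS as the slope, and repeat without vp. Both sets of contrasts go in my report, with intervals and the vp effect.

Persistence would suggest greater permeability. Disappearance wouldn't exclude it, since sparse, widened vessels can combine ample plasma with little wall.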